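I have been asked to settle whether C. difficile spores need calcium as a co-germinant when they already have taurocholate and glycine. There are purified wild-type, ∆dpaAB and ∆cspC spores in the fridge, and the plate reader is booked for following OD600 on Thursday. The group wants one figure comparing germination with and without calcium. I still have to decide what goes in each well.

What should "without" mean? Calcium signals at around millimolar levels, but germination also appears to need low-micromolar amounts, probably as a cofactor. If I strip everything out, I lose both and mistake the signal for essential. So my baseline will be ordinary buffer with 0.2% taurocholate and 50 mM glycine, labeled "no added calcium." It gets no EGTA. I'll skip Chelex too, though its effect is untested. Comparison wells get millimolar CaCl2.

I'll use ∆dpaAB, since wild-type spores release calcium onto their neighbors. The hourly OD drop may be only a tenth or so, so I need ∆cspC to show settling.

Depletion gets its own wells. I'll titrate 0–50 µM EGTA, closely spaced across 2–10 µM, and take the lowest dose that largely blocks germination. There I'll compare nothing, EGTA, equimolar CaCl2, and both.

Baseline germination would make the signal dispensable. Inhibition with at least partial rescue would support a trace requirement, provided that calcium alone doesn't stimulate. "Cofactor" stays an inference, since no target is known and EGTA binds other metals.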